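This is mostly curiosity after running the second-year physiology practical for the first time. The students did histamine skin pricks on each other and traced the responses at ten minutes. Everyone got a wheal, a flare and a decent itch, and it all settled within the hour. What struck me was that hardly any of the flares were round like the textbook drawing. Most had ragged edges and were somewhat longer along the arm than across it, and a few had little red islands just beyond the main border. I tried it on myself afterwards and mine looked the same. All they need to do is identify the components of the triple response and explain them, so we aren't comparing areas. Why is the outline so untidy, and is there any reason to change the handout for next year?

Those are normal flares, and the textbook circle is a simplification. The wheal forms where histamine directly makes vessels leak, but the flare is an axon reflex. Impulses in histamine-sensitive C fibres spread into their other branches and release vasodilator peptides, chiefly CGRP, so the outline reflects the nerves and vessels involved.

- The edges are ragged because the fibres branch unevenly and each dilated arteriole fills its own small patch of skin.
- The elongation fits the tendency of these nerve territories to extend along the limb.
- The islands most likely appear where a longer branch reaches an arteriole beyond the main border, while the skin between stays too faintly flushed to see.

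The practical is working, so I'd leave the method alone and just add a sentence to the handout: "The flare is often irregular, may be longer along the arm and may include separate red patches, because it spreads through branching sensory nerves." One of this year's tracings beside the textbook drawing would help students draw what they actually see.

It also makes a good discussion question. Ask why the flare reaches several centimetres within minutes, sometimes skipping patches of skin, while the wheal stays small. Diffusion is far too slow to explain that, which leads them to the axon reflex.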